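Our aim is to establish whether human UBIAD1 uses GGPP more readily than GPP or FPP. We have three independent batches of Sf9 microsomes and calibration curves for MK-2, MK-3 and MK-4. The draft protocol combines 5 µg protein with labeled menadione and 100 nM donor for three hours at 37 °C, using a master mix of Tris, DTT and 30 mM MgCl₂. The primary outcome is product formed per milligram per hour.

A ranking from this master mix alone would probably understate GGPP use. Microsomal MK-4 synthesis peaks without added magnesium, while the GPP and FPP reactions keep gaining through 30 mM. We will therefore cross every donor with 0, 0.1, 1, 10 and 30 mM MgCl₂ and calculate GGPP's loss as 1 − (supplemented rate / unsupplemented rate). Magnesium will stay only where it helps. We will report common-buffer and individually optimized rankings, each with its magnesium concentrations. Because other groups' findings are mixed, we will confirm both magnesium and pH optima in each preparation.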